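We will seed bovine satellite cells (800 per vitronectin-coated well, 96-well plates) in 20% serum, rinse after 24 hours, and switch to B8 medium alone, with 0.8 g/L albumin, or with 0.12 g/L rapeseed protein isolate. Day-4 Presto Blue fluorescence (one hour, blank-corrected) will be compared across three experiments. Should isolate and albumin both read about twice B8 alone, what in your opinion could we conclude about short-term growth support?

You could conclude that rapeseed protein isolate at 0.12 g/L supports short-term growth of bovine satellite cells about as well as albumin at 0.8 g/L, with each giving roughly twice the viable-cell signal of B8 alone. The isolate would achieve this at about one-seventh of the protein concentration.

Two supplements giving the same reading does raise the question of whether both cultures simply filled the well and stopped. The seeding density makes that unlikely. A well has about 0.32 cm² of growth area, so 800 cells is only 2,500 per cm², and confluence would take very roughly 20,000 to 30,000 cells, or about five doublings. Allowing for attachment and a doubling time of roughly one to two days, you would expect a few thousand to perhaps 13,000 cells by day 4. The cultures should still have room to grow, so crowding would not explain the match.

The comparison is otherwise well suited to the question. All groups attach under the same serum conditions and receive the same rinse, so any residual serum is shared, and B8 alone provides the right baseline. A one-hour, blank-corrected Presto Blue reading is a reasonable measure of relative viable cell abundance at these densities.

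Report the fold change over B8 for each supplement, with its spread across the three experiments. The result would support the isolate as an effective replacement for albumin over this four-day period.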